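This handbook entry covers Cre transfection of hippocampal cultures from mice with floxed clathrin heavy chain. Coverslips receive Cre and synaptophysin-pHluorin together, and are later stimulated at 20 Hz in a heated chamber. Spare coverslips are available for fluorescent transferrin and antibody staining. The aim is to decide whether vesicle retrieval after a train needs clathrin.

1. Continue past the loss of transferrin uptake. Retrieval stays almost intact at one-quarter clathrin but collapses near one-eighth, heated chamber or not.
2. Collect daily from about 70% depletion to at least 90%, because the decline is steep.
3. Calculate residual clathrin as transfected divided by neighboring untransfected somatic staining, subtracting background from both. Timing varies between cultures.
4. Graph same-day uptake and retrieval rates against that value. Unchanged retrieval establishes tolerance only to the depletion reached.
5. Confirm the threshold in our cultures, since other laboratories' findings are mixed.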